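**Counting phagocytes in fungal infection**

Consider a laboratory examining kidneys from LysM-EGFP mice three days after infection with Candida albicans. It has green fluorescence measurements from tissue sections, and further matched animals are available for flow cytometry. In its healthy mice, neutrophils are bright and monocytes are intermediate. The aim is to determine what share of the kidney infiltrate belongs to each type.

Reporter intensity identifies a cell type only where independent markers have confirmed the separation. During established Listeria infection, for example, splenic neutrophils and monocytes lose their resting difference and give largely overlapping EGFP histograms. The evidence is slim and does not extend to fungal infection, so the kidney requires its own test.

Analyze healthy and day-three kidneys at identical cytometer settings, matching the imaging dose. Among CD11b-positive cells, define neutrophils as Ly6G-positive and Ly6C-intermediate, and monocytes as Ly6G-negative and Ly6C-high. Record their median EGFP ratio in each mouse. Then calculate overlap as Σ min(pᵢ, qᵢ), where pᵢ and qᵢ are the fractions of each population in the same bin. For equally abundant populations, no brightness rule has an error below half this value.

Merging is probably biological if controls separate and surface staining remains distinct. Each population's baseline reveals which one changed. When overlap is substantial, report a combined myelomonocytic infiltrate and add a second label to obtain the shares.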